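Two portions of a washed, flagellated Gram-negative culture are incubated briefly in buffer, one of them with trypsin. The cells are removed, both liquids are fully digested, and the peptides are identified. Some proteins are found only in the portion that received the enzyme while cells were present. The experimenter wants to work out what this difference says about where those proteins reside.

A supernatant signal reflects both release and recovery, and protease can change either. Write signal as r(A + E + L), where r is recovery, A is cleaved anchored protein, E is soluble exported protein and L is leakage. The control gives r′(E′ + L′). Subtraction isolates rA only if the other recovered contributions match, which overnight digestion cannot ensure. Thus FlgM can be trypsin-only with A equal to zero.

Therefore, classify hits as anchored, secreted or cytoplasmic first, and report trypsin-only secreted ones as showing protease-dependent recovery. Which term changes is unresolved, but immunoblotting pellets and supernatants could help.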